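Can a tissue's marker spread while the tissue itself disappears? In certain mutant zebrafish hearts, it can. A fluorescent pacemaker reporter also labels cells of the outer covering, which pile up on the atrium and imitate an enlarged pacemaker. Checking each cell's position and independent markers exposes them. In general, altering a system can make a label's overlooked carriers prominent.

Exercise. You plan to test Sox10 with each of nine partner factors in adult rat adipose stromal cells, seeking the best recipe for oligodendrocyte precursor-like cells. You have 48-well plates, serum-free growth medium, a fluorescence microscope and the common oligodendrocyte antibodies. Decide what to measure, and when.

Solution. You will be assigning identity by staining after forcing cells into states that the stains were never validated against. Cells in those states may be labelled without being what you want, and if they multiply, failure can resemble success.

The reporter's equivalent here is O4. It looks ideal because starting cells lack it, but Sox10 alone induces both O4 and proliferation without full conversion. Those cells, like the heart's covering, would pad the score of an ineffective recipe. A culture has no tissue layers to inspect, so you must rely on shape and a better marker.

MBP, MOG, CNPase and O1 are unsuitable, being detectable before treatment. Choose myelin-associated glycoprotein (MAG), which is initially absent and, as a peculiarity of this system, appears early. Allow three to four weeks for the first converts, fixing plates at about weeks four and six. Threshold on vector-only wells and count MAG-positive cells with small somata and branched processes. Rank by 100 × converted cells / intact nuclei, compared with Sox10 alone.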